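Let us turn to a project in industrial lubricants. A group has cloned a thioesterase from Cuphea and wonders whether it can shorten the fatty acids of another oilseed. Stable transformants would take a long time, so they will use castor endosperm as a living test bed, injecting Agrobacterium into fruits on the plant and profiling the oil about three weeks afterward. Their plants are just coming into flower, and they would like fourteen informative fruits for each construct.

Their biggest decision is how old the seeds should be, and the answer is about 40 days from pollination.

Intuition tells you to supply the enzyme as soon as there is endosperm to receive it. But a castor seed injected at 20 to 30 days is almost certain to abort over the next 20, perhaps because its cells are still dividing. Wait until 50 days and survival improves, but the seed is starting to dry and the enzyme has little left to work on. Around 40 days, oil production is at full speed and a useful share of seeds can withstand the needle.

That share is still only 40 to 50 percent, even with dilute bacteria and a vented seed. So multiply the survival fraction by the fraction of survivors you expect to express the gene, and divide your target by the result. With 0.4 surviving and a guess of 0.7 expressing, fourteen good fruits means injecting fifty per construct.

Now for the practical work. Tag each flower when it is pollinated. As the date approaches, cut open a few spares and look for distinct, oily endosperm with no drying. Grow a strain such as AGL1 to an optical density of 0.2, spin it down, and take it up in the same volume of MS medium with 30 grams of sucrose per liter and 100 micromolar acetosyringone. Push a 0.33 millimeter needle through the fruit wall into the endosperm, open a second hole in the seed so pressure can escape, and introduce roughly 300 microliters. Do likewise with empty vector in equally old fruits.

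Count losses as you go, harvest at 20 days, confirm expression, and compare fatty acids. Older oil will dilute the effect, and different death rates between groups can bias it.

These settings are workable, but nobody should call them optimized, and the timing has little independent confirmation. For an unfamiliar cultivar, carry injections at 35, 40 and 45 days through to harvest and take the earliest that yields enough expressing seeds. A different host species needs its own age series.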